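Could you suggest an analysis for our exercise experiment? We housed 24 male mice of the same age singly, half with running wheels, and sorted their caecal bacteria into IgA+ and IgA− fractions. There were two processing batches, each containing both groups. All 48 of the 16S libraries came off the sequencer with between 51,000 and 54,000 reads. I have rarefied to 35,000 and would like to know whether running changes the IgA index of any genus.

You can proceed with the ordinary group comparison. Extra care is needed when an animal's two fractions start at quite different read depths, because that gap can carry through rarefaction into the index. In that case, log2(raw IgA+ reads / raw IgA− reads) belongs in the model. Your paired libraries differ by about 6% at most, so there is essentially no imbalance to adjust for.

1. Keep your rarefied table, and remove genera undetected in at least three quarters of either batch.
2. Add a pseudocount to the relative abundances and compute −(log pos − log neg) / (log pos + log neg).
3. Test the overall effect of running by PERMANOVA on Euclidean distances, accounting for batch and shuffling within it.
4. Fit index ~ running + batch for each genus, and apply a Benjamini–Hochberg correction.
5. Bootstrap mice for confidence intervals, since these scores are far from normal, and look for the same direction in both batches.

For rare genera, confirm the result using log2(pos/neg) with a half-read pseudocount. Report those that hold up as coating differences associated with running.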